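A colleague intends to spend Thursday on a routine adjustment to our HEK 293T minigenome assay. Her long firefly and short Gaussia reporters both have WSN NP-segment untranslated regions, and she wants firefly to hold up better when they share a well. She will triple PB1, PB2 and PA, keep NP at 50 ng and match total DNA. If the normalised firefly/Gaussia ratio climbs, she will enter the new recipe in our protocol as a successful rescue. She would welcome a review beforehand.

Her test would approve a worse recipe. In this system, boosting polymerase without NP shifts the ratio towards balance but cuts raw expression, with firefly suffering most. Boosting NP alongside the polymerase increases firefly and improves the ratio about tenfold, though not necessarily to full recovery.

On Thursday she should use 150 ng each of PB1, PB2, PA and NP, alongside a 50 ng baseline topped up with filler DNA. The recipe belongs in the protocol when raw firefly in the shared wells exceeds that baseline.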